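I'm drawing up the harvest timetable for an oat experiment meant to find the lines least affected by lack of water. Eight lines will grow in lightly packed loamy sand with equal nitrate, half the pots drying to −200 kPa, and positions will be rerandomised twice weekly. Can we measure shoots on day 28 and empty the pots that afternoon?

Bench gradients would be most people's concern, but your rerandomising deals with them. I'm more interested in the fact that removing one ingredient changes the physical character of what remains. A response can then come from either change, and the final measurement seldom reveals which. Taking water from soil makes it harder to penetrate, so your shoot data could exaggerate the effect of thirst while the evidence goes out with the compost.

Loamy sand, however lightly filled it seems, can climb from around 0.3 to 1 MPa at your target. In wheat, 0.75 MPa restricts leaves and tillers despite plentiful water. Oats need checking, but you may mostly be ranking their response to impedance.

Book a second day. Before disturbing the pots, measure resistance in both treatments with a 2 mm, 30° cone. Then wash out the roots and compare diameters. Water stress alone tends to leave roots unchanged or thinner, so thickening of even 10–20% suggests impedance. If you find it, report sensitivity to soil drying, and schedule a test in weighted, well-watered sand before attributing the ranking to water.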